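Can a falling trace come from a growing culture? In coloured wood hydrolysate it can, because bacteria may remove colour faster than they add turbidity. Someone reading optical density might conclude that the cells were bursting. Any reading that sums target and background can fall because the background alone has changed.

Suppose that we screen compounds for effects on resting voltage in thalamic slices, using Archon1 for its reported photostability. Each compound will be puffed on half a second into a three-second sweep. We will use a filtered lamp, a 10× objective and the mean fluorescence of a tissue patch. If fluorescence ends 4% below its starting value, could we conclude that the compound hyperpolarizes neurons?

That mean is just such a sum. Archon1 corresponds to the bacteria, and tissue autofluorescence to the coloured medium. The background probably fades under illumination, so an inactive compound could be scored as a hit. We cannot spin off our background as a microbiologist can a supernatant, and must measure its effect in separate sweeps.

The fall alone would establish nothing. Photostability under a laser in single cells does not predict drift in lamp-lit slices, where Archon1 recordings can lose that much unprovoked. The size is thinly documented, so measure it each time:

1. In every field, record sweeps without a puff, matching duration and illumination.
2. Before filtering, note resting brightness and calculate loss as 100 × (start − end) / start.
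3. Image unlabelled slices with the same filters to estimate background.
4. Subtract the no-puff trace from the compound trace, and divide by resting fluorescence.
5. Correct an independent no-puff sweep likewise, and pursue only hyperpolarizations that clearly exceed what remains.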